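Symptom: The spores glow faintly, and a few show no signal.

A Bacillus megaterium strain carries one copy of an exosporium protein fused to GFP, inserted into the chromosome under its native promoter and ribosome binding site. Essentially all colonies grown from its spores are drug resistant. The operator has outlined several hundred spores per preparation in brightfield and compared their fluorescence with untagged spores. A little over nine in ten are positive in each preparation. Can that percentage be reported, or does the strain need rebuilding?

A resistance marker shows that a viable spore carried a construct, whereas fluorescence also requires expression, maturation, assembly and continued attachment of the protein. The gap matters most with replicating plasmids, which can leave a substantial share of spores dark even when more than 99% retain resistance. In that setting, you would move the fusion into the chromosome before drawing conclusions about proportions.

This strain already has a single chromosomal copy, so plasmid-associated darkness does not apply. Modest brightness with labeling above 90% is the expected behavior of such a construct. The percentage was also obtained properly, since spores were chosen without reference to their fluorescence and judged against an untagged control.

Keep the strain and report the counts. For each preparation, divide the number of positive spores by the number scored, n, to obtain p, and give the standard error as sqrt(p(1 − p)/n). Show the independent preparations individually, and describe localization patterns among the labeled spores. A few negatives are no reason to rebuild.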